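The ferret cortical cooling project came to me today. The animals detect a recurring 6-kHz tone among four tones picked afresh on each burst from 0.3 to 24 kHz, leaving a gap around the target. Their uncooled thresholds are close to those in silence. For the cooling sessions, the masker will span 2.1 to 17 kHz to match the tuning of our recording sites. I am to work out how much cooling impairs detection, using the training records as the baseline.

I need a new baseline, because the range change alone could look like a large cooling deficit. Correcting for tone density would add only a few decibels. Yet squeezing a sparse random masker into three octaves around a target can stop the target from standing out, even with the gap intact, and cost something like 20 dB.

That number comes from scant human evidence, so I must check it in these ferrets. With the cortex warm, I will first place the four tones within a third of an octave of 6 kHz, preserving level and timing. The resulting threshold is my initial guess for the restricted masker. I will start tracks above it and leave further headroom for cooling.

Next I will interleave wide and restricted blocks, expressing each animal's thresholds relative to silence. The best performers have the furthest to fall, so uniformly poor scores would not by themselves implicate the cortex. The cooling effect will be cooled minus uncooled threshold, both measured with the restricted range.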